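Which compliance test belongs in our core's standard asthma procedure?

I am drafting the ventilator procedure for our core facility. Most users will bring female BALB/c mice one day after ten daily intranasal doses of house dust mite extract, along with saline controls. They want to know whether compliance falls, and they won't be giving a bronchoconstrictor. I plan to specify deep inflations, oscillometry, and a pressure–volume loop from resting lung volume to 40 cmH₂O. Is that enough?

Best answer: Compliance, the volume gained per unit of pressure, depends on lung volume and inflation history, so different maneuvers measure different quantities. In the mice your users will bring, it is nearly normal by oscillometry and only slightly reduced in a partial loop like yours, which begins with air in the lungs. After a ten-day course, that loop can miss the change altogether. Yet compliance is about a third lower in a full-range loop, which begins with degassed lungs. Both loops reach 40 cmH₂O, so your high peak pressure won't rescue the draft.

I would write the procedure this way:

1. Specify full-range compliance as the primary outcome, and book the ventilator for the day after the last dose.
2. Perform the deep inflations, oscillometry and partial loop first. Oscillometry remains useful for mechanics at ordinary breathing volumes.
3. Confirm deep anesthesia, then degas by ventilating with pure oxygen and closing the airway while the oxygen is absorbed. This is terminal, so all other mechanics must be finished.
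4. Ramp the degassed lungs to 40 cmH₂O, then deflate to −10 cmH₂O, recording pressure and volume.
5. Compare exposed mice with controls separately for each maneuver, and name the maneuver in every conclusion. A lower full-range value doesn't prove stiffer tissue or impaired ordinary breathing.

Follow-up comment: Why does emptying the lungs matter so much?

Reply: The reason is unsettled. Degassing may expose a difference by giving every lung the same starting air volume, which a fixed starting pressure doesn't ensure. Or inflamed lungs may reopen poorly after complete collapse, so that the procedure creates or enlarges the deficit. Your protocol is the same under either explanation. End each session with the full-range loop, and print "full-range compliance" at the top of the users' report.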